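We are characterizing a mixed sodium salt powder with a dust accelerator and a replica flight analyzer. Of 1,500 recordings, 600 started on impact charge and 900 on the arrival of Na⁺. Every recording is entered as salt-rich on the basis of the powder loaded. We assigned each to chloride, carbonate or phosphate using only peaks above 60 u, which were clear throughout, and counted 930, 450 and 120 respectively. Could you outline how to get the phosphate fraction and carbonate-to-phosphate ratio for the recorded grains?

Most people would begin by dividing the phosphate count by the full total, and here that is correct.

Mixed trigger modes cause trouble when a spectrum has to earn its salt-rich label from its own peaks. A trace started by Na⁺ has no Na⁺ line, and phosphate grains may then be rejected while chloride and carbonate grains are admitted on their clusters. Under those conditions, you would compare subtypes among impact-triggered events alone. Your label, however, comes from the powder you loaded, so no recording could lose it. Your subtype peaks also lie well above sodium, in a range captured by both modes. Dropping 900 spectra would only cost you precision.

1. Confirm that each recording is counted once. Your three groups sum to 1,500, so nothing is left unassigned, and that is your denominator.

2. Pool both modes and calculate the phosphate fraction as p = 120/1,500 = 8.0%. The corresponding shares are 62% for chloride and 30% for carbonate.

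3. Attach the binomial standard error, √[p(1−p)/N], with N = 1,500. For phosphate, this comes to 0.7 percentage points, giving an approximate 95% interval of 6.6% to 9.4%. With 120 events, the approximation is adequate. Switch to an exact binomial interval if you later divide the run into batches with only a few phosphate grains each.

4. Take the carbonate-to-phosphate ratio straight from the full counts, which gives 450/120 = 3.75. Its relative standard error is approximately √(1/450 + 1/120), or 10%, so quote about 3.8 ± 0.4. It needs no scaling by the impact-triggered share.

5. In your write-up, state that the figures describe recorded grains by number, that class membership came from the source material, and that subtypes were assigned above 60 u. Readers will then see why both kinds of recording belong in the totals.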